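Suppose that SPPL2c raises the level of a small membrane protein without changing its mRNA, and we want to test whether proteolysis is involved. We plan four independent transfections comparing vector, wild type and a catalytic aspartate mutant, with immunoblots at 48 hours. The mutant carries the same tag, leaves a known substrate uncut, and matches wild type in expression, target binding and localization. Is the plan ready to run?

The usual worry, that the mutant is scarce or in the wrong compartment, is answered by its matched expression and localization.

A subtler concern is that one substitution is being trusted to remove just one activity. When two activities depend on the same residue, both disappear, and the intended one gets all the credit. In SPPL2c, the catalytic aspartates can also help bind and protect an uncleaved partner, so mutating either can make lost protection look like lost proteolysis.

That error requires the mutation to weaken binding, however, and this mutant binds the target normally. It already separates holding from cutting, so no further inactive mutant is needed for that purpose.

Run the plan as written. From normalized target levels, calculate (mutant − vector)/(wild type − vector), with its uncertainty. A value near one means that cleavage is dispensable, while a value near zero, with binding intact, favors proteolysis.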